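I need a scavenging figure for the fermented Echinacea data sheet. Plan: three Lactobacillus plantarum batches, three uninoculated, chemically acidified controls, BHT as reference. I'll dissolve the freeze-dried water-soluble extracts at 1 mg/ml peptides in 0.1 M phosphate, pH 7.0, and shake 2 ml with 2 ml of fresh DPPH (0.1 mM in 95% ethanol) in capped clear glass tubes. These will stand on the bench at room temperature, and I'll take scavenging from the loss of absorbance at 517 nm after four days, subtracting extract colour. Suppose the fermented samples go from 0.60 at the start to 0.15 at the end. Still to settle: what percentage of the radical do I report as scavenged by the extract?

Four days in clear glass is a very long time for DPPH, which is normally read after about 30 minutes in the dark. Over half an hour its spontaneous fading is slight. Over 96 hours in room light and buffered aqueous ethanol, it could lose a substantial part of its colour with no extract present, plausibly enough to account for much of my drop.

The arithmetic gives (0.60 − 0.15)/0.60 = 75%, but that is total loss, and crediting it all to the extract would overstate the activity. Subtracting extract colour doesn't correct for decay. Neither BHT nor the acidified controls supply the missing baseline, because both scavenge DPPH themselves. For illustration, if DPPH alone fell to 0.30, scavenging relative to that blank would be 50%, and if it fell to 0.15, there would be none detectable.

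So I can't report any scavenging percentage from these readings. I'll add a blank of 2 ml buffer plus 2 ml DPPH, keep all tubes in the dark, and read them at a fixed 30 minutes. Scavenging will be 100 × (blank absorbance − colour-corrected sample absorbance)/blank absorbance, with both read at the same time. The data sheet can then give the mean and spread of the three batches, with the concentration and reaction time, beside the acidified controls and BHT.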